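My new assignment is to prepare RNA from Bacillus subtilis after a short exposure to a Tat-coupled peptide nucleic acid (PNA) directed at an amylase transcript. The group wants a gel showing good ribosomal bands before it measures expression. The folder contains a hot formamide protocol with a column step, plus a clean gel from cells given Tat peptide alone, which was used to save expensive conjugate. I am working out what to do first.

I should spend some real conjugate on validating the extraction, with lysozyme lysis alongside. RNA taken from Tat-PNA cells with hot formamide can show 23S and 16S bands well away from their normal positions, even after a column. Tat by itself doesn't do that, so the gel in the folder settles nothing.

I'll stabilize untreated, peptide-only, scrambled and targeting cultures in RNAprotect and collect two pellets from each. One goes through formamide. The other gets 0.5 mg/mL lysozyme in TE at pH 8.0 for 5 minutes at room temperature, then 3.5 volumes of RLT and ethanol to 60%. Both go onto miRNeasy columns, and I'll compare 80 ng per lane on a 6% polyacrylamide gel with 7 M urea.

If the scrambled and targeting bands move only with formamide, I'll call it an artifact and use lysozyme throughout. My expectation rests on a single Salmonella strain, so Bacillus may behave otherwise. With its different cell wall, I also need to confirm that this brief digestion releases enough RNA.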